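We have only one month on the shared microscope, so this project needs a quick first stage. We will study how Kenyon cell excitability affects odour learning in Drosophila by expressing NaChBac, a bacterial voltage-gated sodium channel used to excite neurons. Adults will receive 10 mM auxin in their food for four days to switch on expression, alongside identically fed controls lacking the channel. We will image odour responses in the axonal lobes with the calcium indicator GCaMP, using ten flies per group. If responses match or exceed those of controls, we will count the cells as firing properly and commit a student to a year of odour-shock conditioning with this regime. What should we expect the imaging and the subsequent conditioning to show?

Auxin could itself affect feeding or behaviour, but your controls receive the same food, so it is unlikely to create a difference between groups. Ten flies per group should reveal a large change in odour responses, though it cannot establish close equivalence. The more serious question is whether a normal calcium signal would mean normal firing.

GCaMP is a reasonable proxy for spiking when calcium enters through brief, uniform action potentials. NaChBac changes that relationship. It opens at relatively negative voltages and inactivates over hundreds of milliseconds, whereas the fly's own sodium channel, Para, works in about a millisecond. A Kenyon cell expressing it can therefore produce long plateaus of depolarization. These would inactivate Para and suppress fast spikes while still opening calcium channels. Four days also gives the cells time to compensate, for example by reducing Para. One plateau could admit as much calcium as a burst of spikes, and GCaMP is too slow to distinguish them reliably. Your criterion could thus pass cells that barely spike at all.

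Would that matter for learning? Odour memories depend on a small, distinct set of Kenyon cells releasing transmitter for each odour, with dopamine modifying those particular synapses. Plateaus could distort that release, and extra responding cells would make odours harder to tell apart. Imaging whole lobes sums over many axons, so it would hide that loss of selectivity as well.

My forecast is that imaging may well look normal or enhanced while conditioning is impaired, leaving you with a defect you could wrongly attribute to increased excitability. I am only moderately confident of that outcome, but very confident that the imaging cannot certify proper firing. Before committing the student, get whole-cell recordings from a few Kenyon cells per group after the same four-day induction, and run a short conditioning pilot with odour and shock avoidance controls. Neither should need the shared imaging microscope, and the year should go ahead only if the cells still fire fast spikes.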